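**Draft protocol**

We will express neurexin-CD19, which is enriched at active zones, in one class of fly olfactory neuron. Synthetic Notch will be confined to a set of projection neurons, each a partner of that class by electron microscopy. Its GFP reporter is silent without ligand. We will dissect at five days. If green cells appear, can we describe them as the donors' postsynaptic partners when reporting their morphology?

**Comments**

Reporter leak is no concern, given its silence without ligand.

The appeal to enrichment resembles cases where a preliminary sign promises too much. In hot conditions, for example, malaria cysts in a mosquito's gut often never lead to infected salivary glands. Similarly, well-localised neurexin ligands can label non-partners, probably at nonsynaptic contacts. Labs report this inconsistently, so check it whenever the receptor is broadly expressed.

A false partner, however, must carry the receptor. Here every cell able to respond is a confirmed partner, wherever on its surface activation occurs. The description would be sound, and the ligand can stay.

1. Set up the cross as drafted.
2. Dissect at five days and image GFP.
3. Reconstruct the green cells and report them as postsynaptic partners.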